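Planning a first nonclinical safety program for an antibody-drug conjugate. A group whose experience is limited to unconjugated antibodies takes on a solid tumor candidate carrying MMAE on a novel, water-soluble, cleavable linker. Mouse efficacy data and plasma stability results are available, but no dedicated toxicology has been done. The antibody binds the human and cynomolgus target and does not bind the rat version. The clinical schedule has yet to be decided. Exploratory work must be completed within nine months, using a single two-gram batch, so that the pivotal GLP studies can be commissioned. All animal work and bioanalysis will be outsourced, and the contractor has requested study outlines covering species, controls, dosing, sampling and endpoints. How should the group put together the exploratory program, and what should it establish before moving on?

The group should use rats to assess linker and payload toxicity, then cynomolgus monkeys to add target-mediated effects. Unlike with naked antibodies, off-target toxicity will probably limit dosing. Assume dosing every three weeks provisionally.

- In months 1 to 2, book monkeys, confirm drug loading, aggregation and cross-species plasma stability, and qualify assays for total antibody, conjugate and free MMAE.
- In months 3 to 4, give five rats per sex vehicle or about 5, 10 or 20 mg/kg intravenously once, assuming four drugs per antibody. Include a conventional vedotin comparator, with necropsies around days 8 and 29.
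- Give additional rats vehicle or a tolerated dose weekly four times, with counts on days 8, 22 and 29 and terminal marrow histology. A water-soluble linker can look safe after one dose, yet cleavage by neutrophil proteases may cause cumulative marrow injury despite good plasma stability.
- In months 5 to 7, give two monkeys per level about 1, 3 or 6 mg/kg twice, three weeks apart, escalating stepwise against predose baselines.
- In both species, sample kinetics from minutes after dosing through day 21, and hematology at baseline and around days 4, 8, 15 and 21. Include chemistry, neurological and eye examinations, monkey antidrug antibodies, and histopathology covering marrow, liver, gut, nerves, testes and target-expressing tissues.

These studies need roughly 0.7 g with overage, leaving enough for assays and a weekly monkey arm if required.

Before commissioning GLP work, establish the tolerated dose, limiting toxicities, whether they accumulate, reversibility, exposure margin over mouse efficacy and clinical schedule, and confirm that the GLP batch will be comparable.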